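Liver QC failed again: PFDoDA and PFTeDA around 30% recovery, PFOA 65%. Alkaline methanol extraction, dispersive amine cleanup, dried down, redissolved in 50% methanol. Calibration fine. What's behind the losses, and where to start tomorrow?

My best bet is the dry-down and redissolution. Long chains stick to tube walls and fatty residue, and 50% methanol recovers them poorly, which fits losses growing with chain length. Next is retention on the amine sorbent, which could also explain the low PFOA. Third is suppression by late-eluting liver lipids, which a good solvent calibration wouldn't reveal.

Tomorrow I'll start by rinsing the failed QC's dry-down tube, if it's still around, with pure methanol and injecting that. Plenty of PFDoDA and PFTeDA would point to redissolution. Then I'll spike duplicate portions of liver extract before cleanup, before drying and just before injection, alongside an unspiked portion. A low final spike means suppression, and the gaps between the others locate any physical loss.

For redissolution, I'll stop short of dryness, sonicate in pure methanol and keep the final extract at 80% methanol or more, injecting less if early peaks distort. For retention, I'll halve the sorbent and rinse it with 1% ammonium hydroxide in methanol, or switch to graphitised carbon with brief contact. For suppression, I'll dilute fivefold or freeze out the lipids.

If all three spikes recover well, the extraction itself needs a second pass. Either way, labelled PFDoDA and PFTeDA should go in at the start, since labelled PFOA won't track them.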